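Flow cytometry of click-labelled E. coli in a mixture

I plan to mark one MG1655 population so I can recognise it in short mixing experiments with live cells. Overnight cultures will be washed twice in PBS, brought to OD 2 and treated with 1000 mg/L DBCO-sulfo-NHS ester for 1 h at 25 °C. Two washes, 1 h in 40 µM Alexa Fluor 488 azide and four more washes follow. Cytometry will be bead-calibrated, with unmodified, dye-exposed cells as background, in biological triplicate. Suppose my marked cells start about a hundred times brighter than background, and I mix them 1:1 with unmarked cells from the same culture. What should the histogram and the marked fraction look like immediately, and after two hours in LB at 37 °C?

Suppose I get the wrong marked fraction even though the beads and background cells look fine. What would they have missed? The obvious candidate is damage, because a dead labelled cell still fluoresces. If marked cells stopped growing while the others doubled three times, they would fall to about 11%, and even one lost doubling would give 33%. But 1000 mg/L is roughly 2 mM of a charged, largely surface-restricted reagent that hydrolyses in water, much like routine surface biotinylation. Stationary E. coli should tolerate that, so I expect a small extra lag at most.

Next I consider whether the mark could move or disappear. It is covalent, free dye has been washed out, and unmarked cells have no DBCO to capture it, so appreciable transfer is unlikely. Growth will dilute it, however. Overnight cells entering LB should manage roughly two to four doublings in two hours, if diluted enough to grow freely. That takes a hundredfold signal to roughly 6 to 25 times the original background. Old outer membrane is retained at the poles, so inheritance becomes uneven, but losing many descendants into the background should take more generations than this.

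Immediately after mixing, then, I expect two well-separated peaks about two decades apart, with close to 50% marked, provided I match cell densities after the washes. After two hours, I expect the marked peak to be broader and roughly tenfold dimmer, but still distinguishable, with the fraction near half or slightly below because daughters inherit the label. I would set the gate from unmarked cells grown for the same time, since a gate drawn tightly around the starting bright peak would miss those daughters. A substantial peak remaining at the original brightness would reveal nongrowing cells, but I don't expect one.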